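# Coarse voxels and apparent brain motion in cine MRI

## Coarse voxels give larger displacement estimates

When sub-voxel motion is inferred from changing image intensities, voxel size can change the answer. In cardiac-gated 3D cine MRI of the human brain, phase-based optical flow, which tracks shifts in local image patterns, gives visually consistent motion fields from 1.2 to 1.8 mm isotropic. With coarser voxels, up to 3.0 mm, it gives larger displacements.

It is tempting to assume that big voxels simply average motion down, making a quick, coarse scan a conservative measurement. Here the shift goes the other way. If one group or site is scanned more coarsely, a protocol difference can pass for stronger brain pulsation.

## Why matching the processing is not enough

The increase persists when volumes are padded to a common matrix and smoothed over the same physical distance. Those steps suffice for visual comparison within 1.2 to 1.8 mm, but they do not make coarser scans comparable with finer ones.

The likely reason is partial volume, the mixing of tissue and fluid within a voxel. Optical flow assumes that material keeps its brightness as it moves, so other intensity changes can be read as motion. Another possibility is that the processing still differs, because filters defined in voxels span larger physical scales in coarse images.

## Control resolution at acquisition

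Acquire at 1.2 to 1.8 mm isotropic, and use the same resolution and processing settings for all scans you compare. This range gives consistency, which does not establish accuracy, so report the output as apparent displacement. The size of the increase at coarser resolution isn't established, so there is no correction factor to apply.

## Other scanners, methods and voxel sizes

This behaviour is known qualitatively for one algorithm, 3D quantitative amplified MRI (q-aMRI), on balanced steady-state free precession images at 3T. Whether the same consistency holds for other algorithms, scanners, contrasts, diseased brains, anisotropic voxels or voxels finer than 1.2 mm isn't established.

If you work outside these conditions, scan one representative subject twice at 1.2 mm and twice at the other voxel size you would use, alternating within one session. Process with matched matrix and physical smoothing, then compare regional displacements in millimetres. A clearly larger difference between resolutions than between repeats indicates that voxel size affects your measurement.

By default, choose one resolution between 1.2 and 1.8 mm and keep it throughout. Expect coarser scans to read higher, and do not pool them with finer ones.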